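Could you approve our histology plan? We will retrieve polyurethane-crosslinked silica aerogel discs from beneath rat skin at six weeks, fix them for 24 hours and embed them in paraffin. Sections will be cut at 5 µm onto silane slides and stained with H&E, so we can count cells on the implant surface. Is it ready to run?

Not quite. Your specimen must stay stuck down through several changes of liquid, and a hold that suffices during preparation can fail in a new solution. Enzymes attached to mineral particles by a peptide withstand ordinary washes, for instance, yet a releasing solution strips them off.

If your slice floats away with its adherent cells, the implant will look better tolerated than it is.

Polyurea-crosslinked silica aerogel survives processing and cutting, but readily leaves silane, poly-L-lysine and Superfrost slides early in staining. Egg albumin-coated glass retains it through H&E and coverslipping. For your formulation this is only a suspicion, so first mount spare sections on both silane and albumin. Inspect them before dewaxing and after coverslipping, and order whichever coating keeps the disc in place.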